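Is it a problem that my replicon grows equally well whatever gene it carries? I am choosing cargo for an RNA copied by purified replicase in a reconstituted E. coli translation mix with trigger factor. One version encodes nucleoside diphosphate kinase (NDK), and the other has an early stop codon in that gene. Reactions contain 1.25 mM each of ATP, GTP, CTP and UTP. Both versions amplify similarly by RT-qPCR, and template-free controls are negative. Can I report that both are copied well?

Blaming contaminated reagents here would misread an expected result and could cost you translation yield through needless cleaning. Host NDK, particularly from trigger factor preparations, masks gene dependence when CTP has to be made from CDP by freshly translated enzyme. You put CTP in the tube, so neither replicon needs its own NDK in order to be copied. Keep your mix, trigger factor included. Calculate fold amplification from the starting RNA amount across independent reactions, and report that both versions replicate similarly with all four triphosphates provided.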